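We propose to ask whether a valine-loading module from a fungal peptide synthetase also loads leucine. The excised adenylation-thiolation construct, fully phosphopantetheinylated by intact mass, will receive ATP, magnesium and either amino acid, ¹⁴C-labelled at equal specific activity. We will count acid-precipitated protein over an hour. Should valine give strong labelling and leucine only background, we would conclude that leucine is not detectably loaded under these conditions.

Reviewers commonly ask whether the carrier has its phosphopantetheine arm, but your mass measurement answers that.

A conclusion drawn from absent radioactivity did remind me of ATP-pyrophosphate exchange. There, a functional domain can appear inactive, probably because it fails to run backwards, and hydroxylamine trapping is needed before the blank can be trusted. That kind of error arises when the signal depends on a step outside the activity in question.

Your design contains no such step. The label is on the amino acid, and its attachment to protein is the very event you are asking about. It would be counted whether or not adenylation could reverse.

I support the experiment and the conclusion as worded. Run both time courses on the same preparation, subtract the usual no-ATP background, and report leucine's detection limit as a fraction of the valine signal.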